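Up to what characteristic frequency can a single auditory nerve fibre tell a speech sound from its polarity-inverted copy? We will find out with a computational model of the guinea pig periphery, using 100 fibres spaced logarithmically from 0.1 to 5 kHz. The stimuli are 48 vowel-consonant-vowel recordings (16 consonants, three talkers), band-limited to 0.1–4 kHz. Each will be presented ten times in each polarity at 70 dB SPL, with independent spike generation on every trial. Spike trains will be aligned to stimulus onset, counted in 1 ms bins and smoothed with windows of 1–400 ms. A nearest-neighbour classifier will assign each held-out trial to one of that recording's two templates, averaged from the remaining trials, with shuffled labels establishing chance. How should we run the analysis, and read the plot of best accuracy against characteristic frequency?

The step I would look at hardest is the binning, because it also acts as a filter. Inverting polarity shifts phase-locked spikes by half a cycle, which is 0.5 ms at 1 kHz and 0.25 ms at 2 kHz. A 1 ms bin retains about 64% of the modulation amplitude at 500 Hz, none at 1 kHz and at most about 22% above that, in aliased form. Guinea pig phase locking weakens above roughly 0.6–1 kHz but persists to about 3–3.5 kHz. Your bins therefore discard much of the cue in the very range where you want to find its limit, and no choice of smoothing can restore it.

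Sound level matters too. At 70 dB SPL, high-CF fibres can respond to strong low-frequency speech components through their tuning-curve tails, depending on the model's filters. A 4 kHz fibre locked to a 500 Hz formant can distinguish polarity without following anything near 4 kHz. This could keep accuracy above chance to the top of your range.

Choosing the best smoothing window also inflates accuracy, probably by a few percentage points. That is small, but enough to shift the apparent crossing of chance.

As planned, I would expect high accuracy at low CFs and a decline somewhere around 0.5–1 kHz, possibly to an above-chance shelf. You should not read that decline as the fibres' limit, since the bins help to set it. Keep the original spike times, use bins of about 0.05 ms, extend smoothing down to about 0.1 ms, and check that finer bins no longer move the curve. Build both templates from equal numbers of trials, and repeat the window selection within every label shuffle. Then rerun at a lower level and with high-pass-filtered speech to expose tail responses. Useful discrimination should extend to higher CFs, and if it persists at 5 kHz, report that there is no cutoff within the tested range for these stimuli.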